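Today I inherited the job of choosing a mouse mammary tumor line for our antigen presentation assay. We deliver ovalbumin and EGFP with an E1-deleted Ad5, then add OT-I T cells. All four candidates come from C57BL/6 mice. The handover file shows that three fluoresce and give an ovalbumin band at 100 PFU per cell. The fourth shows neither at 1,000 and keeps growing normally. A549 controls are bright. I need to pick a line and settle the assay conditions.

Is there any reason to hold on to the fourth line? There would be if we were studying immune responses to an oncolytic virus with intact E1A. Mouse cells can express that early gene, stall without visible reporter, and still raise MHC I and CD80. In that case I would let an E1A blot decide.

Our vector is E1-deleted, though, so it has no E1A to express. What I need is ovalbumin inside the target cells, and the blot already agrees with the reporter. I can set the fourth line aside and choose by transgene expression as usual. Its normal growth is unsurprising with a nonreplicating vector.

1. I will titrate the three expressing lines at 0, 10, 30, 100 and 300 PFU per cell, measuring EGFP and viability by flow cytometry at 24 and 48 hours.
2. For each, I will take the lowest dose that labels most cells while leaving viability close to mock, and confirm ovalbumin at that dose.
3. I will stain for surface H-2Kb and its complex with the ovalbumin peptide, since making the protein does not guarantee presentation.
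4. I will wash the targets and add OT-I cells at several ratios. Untreated targets and targets given an EGFP-only vector will be my negative controls, and peptide-pulsed targets will be my positive control.
5. After overnight culture, I will measure CD69 on the T cells and interferon gamma in the medium.
6. I will run this on three separate occasions and choose the line with the most consistent antigen-specific response and low background.

In the cell inventory, I will note that the fourth line gave no detectable transgene with this vector up to 1,000 PFU per cell. I do not need to find out why in order to finish this job, so the titration can start with the next passage.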